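More HIV structural protein in culture fluid looks like more virus particles. Yet a drug that keeps this protein off membranes can raise the total while particles all but vanish, probably because loose protein escapes from cells and the antibody detects both forms.

A bottle of arginine-rich histone invites a similar error. Traditionally treated as histone H3, it can consist mainly of other histones that purify alongside it. In both cases, the measurement is broader than the name attached to it.

**Worked case**

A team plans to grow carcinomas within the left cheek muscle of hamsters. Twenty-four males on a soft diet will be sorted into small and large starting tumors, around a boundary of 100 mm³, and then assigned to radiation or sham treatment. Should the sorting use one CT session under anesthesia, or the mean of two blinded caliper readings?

Calipers enclose everything between their tips, and the smaller the target's share, the more it is exaggerated. The muscle here is counted just as the loose protein and the companion histones are. A thick cheek with a tiny tumor could therefore be classed as large, and groups with equal caliper means could carry unequal burdens. Unlike loose protein, the muscle cannot be spun away, so the separation must be made in an image.

The team should choose CT. In mice, a cheek reading near 100 mm³ can represent almost no tumor, and neither duplication nor blinding makes it fit for stratification. The corresponding figure in hamsters must be found by measuring tumor-free cheeks blind with both methods. Register each head to its mirror image, subtract the healthy side, inspect the overlays, and rescan repositioned animals to check repeatability. Then randomize within blocks of imaged volume. If no scanner is available, allocate on a fixed day after implantation, without size classes or fold-change.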